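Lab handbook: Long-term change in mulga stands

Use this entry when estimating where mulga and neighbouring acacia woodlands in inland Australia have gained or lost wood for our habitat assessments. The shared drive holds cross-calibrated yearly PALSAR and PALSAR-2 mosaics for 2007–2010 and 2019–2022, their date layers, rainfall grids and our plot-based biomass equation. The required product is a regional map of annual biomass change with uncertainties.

Steps 4 to 7 matter most. Each mosaic combines overpasses from different days, whose offsets become false bands of growth or dieback. Do not rely on rainfall or soil moisture regression to remove these. The relationship can be weak, probably in part because the supplier has already modified the paths.

1. Average linear power into one-hectare cells to suppress speckle.

2. Pair every early year with every late year and compute 100 × (late − early) / (early × years elapsed). A bad acquisition reveals itself by recurring among these sixteen maps.

3. Start with a window of 240 km across track by 90 km along track. It must span three or four paths at least, and be too large for real clearing to sway.

4. Divide each map within it by days between acquisitions, since this separates the path combinations.

5. Calculate each segment's 25th and 75th percentiles of change, which expose large anomalies such as floods. To expose subtle shifts, also calculate the fraction of wooded cells (over 10 Mg C/ha) above the median change for all pairs. Flag segments with any statistic outside the central 80% of values across the window's segments and pairs.

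6. Advance by a third of the window's width or height and repeat. Exclude an area from a pair only if a majority of its windows flag it, so that no single placement decides.

7. Average each period at full resolution, weighting each year by its unexcluded pairs at that pixel. Suspect passes now contribute little, whereas equal weights would merely dilute them. Weight the dates identically.

8. Apply the biomass equation, subtract, and divide by the local interval, which now varies among pixels. Model weighted standard error against backscatter at stable sites, and propagate it together with calibration error.

9. Look for weaker seams, steady reference sites and intact known clearings. Try other windows and cutoffs, and consider omitting badly banded years. These checks matter because the defaults come from one region and the improvement over moisture correction has not been measured.

Exclude dense stands, as the signal saturates around 50–75 Mg C/ha. State in reports that bias affecting a whole period is invisible to this procedure, and that disturbances lasting a year or two may be missed.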